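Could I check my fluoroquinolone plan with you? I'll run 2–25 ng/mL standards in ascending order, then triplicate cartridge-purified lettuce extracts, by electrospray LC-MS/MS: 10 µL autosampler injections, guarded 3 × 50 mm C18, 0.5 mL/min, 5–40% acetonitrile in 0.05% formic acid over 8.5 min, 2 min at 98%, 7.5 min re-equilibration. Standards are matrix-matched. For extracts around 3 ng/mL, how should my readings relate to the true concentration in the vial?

Your readings should sit close to the true vial concentration, roughly within 10–20% at this end of the curve. Matrix matching means that standards and extracts experience much the same ion suppression, and 3 ng/mL is inside your range. I do wonder about carryover, since the first extract follows the 25 ng/mL standard. But that's only an eightfold step down. A fairly typical 0.1% carryover would add 0.025 ng/mL, under 1% of your reading, and essentially only to that first injection. You also have a strong column wash and ample re-equilibration, at roughly fifteen column volumes. So I'd run it as planned and expect about 3 ng/mL.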